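A microscopist would naturally assume that green fluorescent protein needs fixative to withstand ethanol and xylene. Yet bright mouse brain cells stay identifiable without it, provided that sucrose is perfused and soaked in before freezing, possibly because this reduces freezing damage.

Protein chemists similarly discard biotin-tagged sections once colour-stained, believing the tags blocked. With the stain Deep Space Black, these give profiles much like unstained sections, probably because hot detergent exposes the tags. Both groups write off a signal that is still available.

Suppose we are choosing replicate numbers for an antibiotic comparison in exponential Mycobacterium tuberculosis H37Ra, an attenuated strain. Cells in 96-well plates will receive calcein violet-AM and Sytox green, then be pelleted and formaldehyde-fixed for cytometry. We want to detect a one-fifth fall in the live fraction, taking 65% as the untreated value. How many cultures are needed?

One input anticipates heavy losses from handling, which retained labels often escape. If these dyes tolerate formaldehyde as the protein and tags tolerate their treatments, we will underestimate the absolute fall and probably grow unnecessary cultures.

In the related H37Rv, healthy fixed samples give about 90–95% calcein-only and 0–5% Sytox-only, while 65% suggests ageing. A one-fifth fall would then span roughly 18 points instead of 13. For H37Ra this remains a suspicion. Stain and fix a few independent young cultures, set the Sytox limit around their live cluster, and calculate replicates from that baseline and its scatter.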